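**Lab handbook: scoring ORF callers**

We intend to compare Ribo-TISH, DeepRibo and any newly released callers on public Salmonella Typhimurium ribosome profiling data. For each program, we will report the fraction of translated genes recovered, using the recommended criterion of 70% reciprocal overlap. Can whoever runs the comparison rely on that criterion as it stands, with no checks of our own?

Most people would first compute the 70% score and go straight to the results table. That score is sound as a measure of recovery. It rejects the short nested fragments that default Ribo-TISH, filtered to the best call per start codon, often reports in Salmonella, and it does so whatever their cause. One number cannot tell you whether a caller missed a gene or called only a piece of it, however, so complete all of these steps.

1. **Prepare stranded BED files, using coding regions for the translated genes.** Untranslated flanks would distort the overlap fractions.

2. **Compute the main score.** Run `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l` and divide by the number of reference genes. Demanding coverage in both directions excludes calls that are much too short or much too long.

3. **Also require a shared stop if frame matters.** Overlap ignores frame. Keep the overlap condition, because a tiny in-frame ORF inside a gene shares its stop too.

4. **Repeat with `-f 0.01` and `-f 0.9`.** This shows how much the answer depends on the rule. For Ribo-TISH run as above, expect about tenfold higher sensitivity at 1% than at 70%.

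5. **After a steep fall, browse genes that pass at 1% but fail at 70%.** Short nested calls identify truncation. Calls that belong to a neighbor or run too long need a different diagnosis.

6. **Compare gene counts even for a caller that looks stable.** DeepRibo has nearly the same area under the precision-recall curve at all three thresholds, but similar areas do not guarantee similar counts.

7. **Test any simpler rule before adopting it.** A stop-only score well above the 70% score is rewarding calls of the wrong length.

The cutoff is a convention that neither repairs calls nor verifies exact starts. Label the result "sensitivity at 70% reciprocal overlap" and use it as the headline figure.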